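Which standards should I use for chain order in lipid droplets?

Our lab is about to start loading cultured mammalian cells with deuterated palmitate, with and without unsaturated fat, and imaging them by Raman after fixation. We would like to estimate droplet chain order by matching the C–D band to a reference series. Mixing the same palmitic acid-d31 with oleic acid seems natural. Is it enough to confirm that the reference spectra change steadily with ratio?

No. Those mixtures do change with ratio, but none reproduces the narrow, low-wavenumber band of droplets in palmitate-loaded, fixed HeLa cells. The fit still hands you a number, based on the wrong shape.

Use unlabeled dioleoylphosphatidylcholine (DOPC) with dipalmitoylphosphatidylcholine-d62 (DPPC-d62). Ratios from 0 to 8 capture nearly the whole range in those cells, and the loaded droplets look like almost pure DPPC-d62.

Another cell line or temperature could alter the match, so test yours. Dry both kinds of mixture at 0, 1, 2, 4 and 8, measure several places on each spot, and overlay droplets from your most saturated and most unsaturated conditions. The places should agree and both extremes should match, although very ordered droplets peak a little below even pure DPPC-d62.

With that confirmed, fill in the phospholipid series every 0.5, at around ten positions per spot. Normalize over 2000–2300 cm⁻¹, interpolate, and fit reference plus background and a linear baseline. Treat the ratio purely as an order index.

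Go with DOPC/DPPC-d62 once your overlay backs it, and call droplets beyond either end out of range.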